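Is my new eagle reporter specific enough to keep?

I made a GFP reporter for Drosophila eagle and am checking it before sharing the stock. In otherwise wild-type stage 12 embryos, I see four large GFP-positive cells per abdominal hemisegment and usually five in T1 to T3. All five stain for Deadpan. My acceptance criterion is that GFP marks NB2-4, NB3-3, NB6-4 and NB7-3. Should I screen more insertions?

Keep this insertion for now, because a faithful reporter should give that pattern. The traditional four names leave out a thoracic neuroblast, tentatively named NB3-4. Demanding exactly four would favour lines that miss a real cell.

Costain for Eagle protein to check that it matches GFP. Then stain for GFP, Msh, Engrailed and Deadpan. The two posterior Engrailed-positive cells are NB7-3 and NB6-4, the latter being a glioblast in the abdomen. Of the other three thoracic cells, the one without Msh is NB3-3, which you can confirm with Ems. The Msh-positive cell just medial to it is NB3-4, and the Msh-positive cell anterolateral to it is NB2-4.

Don't assign these from a diagram. NB3-4 takes the usual NB3-3 position, so you could mistake the real NB3-3 for ectopic expression. In the abdomen, there should be no GFP-positive, Msh-positive neuroblast medial to NB3-3.

Support for NB3-4 is still narrow, so count how often your antibody and reporter each reveal it. List its markers in the stock description too, as the name varies between maps.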